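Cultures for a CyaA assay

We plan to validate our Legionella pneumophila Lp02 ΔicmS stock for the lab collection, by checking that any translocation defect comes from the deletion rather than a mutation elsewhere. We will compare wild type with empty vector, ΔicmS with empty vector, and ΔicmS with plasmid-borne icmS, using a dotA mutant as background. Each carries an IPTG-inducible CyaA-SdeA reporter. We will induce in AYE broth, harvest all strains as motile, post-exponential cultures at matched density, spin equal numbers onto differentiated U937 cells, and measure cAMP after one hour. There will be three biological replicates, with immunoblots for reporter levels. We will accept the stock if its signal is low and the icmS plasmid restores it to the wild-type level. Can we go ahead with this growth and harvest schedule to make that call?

Legionella becomes much better at infecting cells as it leaves exponential growth, so a strain that lagged in broth could look translocation defective for that reason alone. Waiting longer only helps up to a point, since cultures left deep in stationary phase lose motility and viability. Harvesting every strain when it is motile and at matched density puts you in the right window, and spinning the bacteria onto the cells largely removes differences in how readily they make contact.

Induction could also mislead if the mutant made less CyaA-SdeA, or degraded it faster without its chaperone. Your immunoblots would reveal that. Cyclase released by damaged bacteria is covered by the dotA control, and the empty vectors account for the burden of carrying the complementing backbone.

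The hour on U937 cells matters because cAMP does not accumulate indefinitely. In a long or very heavy infection, wild type could level off while a partly rescued strain caught up. One hour is a conventional, early readout, though, and SdeA depends strongly on IcmS, so I expect a wide gap between mutant and wild type. A second mutation that seriously damaged the Dot/Icm machinery should keep the signal low even with icmS supplied, and your acceptance rule would reject that stock. Rescue would not exclude every subtle change elsewhere in the genome, but you are asking what causes the translocation defect, and complementation tests that directly.

I am fairly confident that this design will support the call. Go ahead with the growth and harvest schedule as written.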